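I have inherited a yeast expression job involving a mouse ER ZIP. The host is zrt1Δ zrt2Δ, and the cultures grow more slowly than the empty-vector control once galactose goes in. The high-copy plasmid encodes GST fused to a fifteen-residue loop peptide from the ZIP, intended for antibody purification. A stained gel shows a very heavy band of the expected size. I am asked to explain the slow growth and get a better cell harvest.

An ER ZIP slowing this host makes me pause. When an intact transporter sits in the ER or Golgi membrane, it can apparently release enough zinc into the cytosol to hold back even an uptake mutant. In that case I would look for rescue by TPEN before blaming expression.

But this plasmid encodes just fifteen residues of the ZIP on a soluble carrier. There are no membrane helices, so there is no route for zinc to leave an organelle. A chelator test would be asking about an activity that this fusion cannot have. The heavy band fits the everyday explanation, which is the burden of making so much protein.

I will treat it as a normal production problem. I will build up biomass in selective raffinose medium with enough zinc for this host, add 2% galactose in mid-log phase, and sample at two, four and six hours. Then I will compare cell mass and soluble fusion yield, and harvest at the earliest time that gives enough protein.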